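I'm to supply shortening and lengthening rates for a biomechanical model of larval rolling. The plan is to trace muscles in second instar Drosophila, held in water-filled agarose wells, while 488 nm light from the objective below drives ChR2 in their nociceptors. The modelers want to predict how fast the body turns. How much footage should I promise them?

Lengthening will limit me. Only about one roll in five shows the facing muscles relaxing, even with directions evenly represented, so a small dataset would mostly constrain shortening. I'll sort about 20 rolls by phase first. If relaxation is scarce, I can try overhead stimulation, then extra recording, then Goro neuron activation if recording costs too much. I can't count on either stimulation change helping. For now I'll budget six rolls per lengthening view, an unchecked estimate, with far more larvae, and promise a total only after the pilot.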